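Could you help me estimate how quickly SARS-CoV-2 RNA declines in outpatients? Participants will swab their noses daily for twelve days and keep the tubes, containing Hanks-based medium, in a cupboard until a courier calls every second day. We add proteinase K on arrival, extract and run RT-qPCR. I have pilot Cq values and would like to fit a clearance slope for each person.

A slope fitted straight away could confuse clearance from the nose with RNA decay in the cupboard, where nasal RNases act unchecked. A 3.3-cycle storage delay mimics roughly tenfold clearance.

Treat the pilot as provisional and issue tubes already containing 1 mL of 0.4 mg/mL proteinase K in nuclease-free water. The enzyme lasts about two weeks unrefrigerated. Within three days of swabbing, heat them unopened for 30 minutes at 37°C and 30 at 75°C, then extract. Supporting data are sparse, so validate inactivation and compare promptly processed and stored patient swab pairs before fitting slopes.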